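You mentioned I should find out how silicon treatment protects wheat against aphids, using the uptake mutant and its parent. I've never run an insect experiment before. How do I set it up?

Grow the mutant and parent with and without silicon, using 12 to 15 plants per combination in randomised blocks. Protection that appears in the parent but weakens in the mutant points to silicon uptake, so test the genotype by silicon interaction.

Use hydroponics in plastic pots, since soil supplies silicon. Give 1.5 to 2 mM potassium silicate for three weeks, match the controls' potassium with potassium chloride, and adjust both to pH 6. Peat is an easier alternative, with more background silicon.

Meanwhile, rear one clone of Rhopalosiphum padi or Sitobion avenae on untreated wheat at 20°C with 16 hours of light. Using a damp paintbrush, put two wingless adults in a clip cage on the same leaf of each plant. Next day, remove everything except one newborn. Record survival, days to first reproduction and offspring over the following week. Practise on spare plants, nudging aphids until they walk so you don't break their mouthparts.

Measure leaf silicon to confirm the treatment worked. If there is protection, compare infested and uninfested plants at 24 and 72 hours for silica deposits, callose and defence gene expression. A stronger response only after attack suggests priming, while delayed probing in electrical penetration recordings would support a barrier.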